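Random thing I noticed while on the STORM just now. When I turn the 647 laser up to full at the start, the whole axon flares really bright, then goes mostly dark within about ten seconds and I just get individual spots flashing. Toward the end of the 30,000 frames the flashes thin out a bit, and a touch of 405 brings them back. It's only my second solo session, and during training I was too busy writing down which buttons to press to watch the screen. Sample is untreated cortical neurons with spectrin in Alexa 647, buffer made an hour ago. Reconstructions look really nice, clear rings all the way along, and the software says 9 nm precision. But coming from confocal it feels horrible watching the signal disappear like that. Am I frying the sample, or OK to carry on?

Carry on, because that's exactly how STORM should look. The flare is all your Alexa 647 fluorescing at once. The laser and the thiol in the buffer then push most of it into a reversible dark state, leaving a few molecules on at a time so the software can locate each one. Some dye does bleach over the run, and the 405 compensates by bringing dark molecules back faster. Clear rings and 9 nm precision say it's all working.

A few habits will help for the rest of the session.

1. Take any widefield reference image at low power first, since the field will be dimmer afterward. Choose your next field outside the area you just illuminated.

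2. Start recording once the flare has settled into separate blinks, or drop those early frames from the analysis, because overlapping spots localize badly.

3. Keep the 405 off until the blinking thins, then raise it in small steps to hold the density roughly steady. If spots start overlapping, back it off.

4. Leave the 647 high during acquisition. Turning it down to be gentle, as you would on a confocal, tends to leave too many molecules on together.

5. Keep the chamber filled and sealed if you can. The usual glucose oxidase buffer acidifies as it takes up oxygen, so plan to replace it after about two to three hours, or sooner in an open dish.

If a fresh field later stays bright instead of breaking into blinks, or fades quickly and won't respond to 405, change the buffer first, then check the laser power and illumination angle. Your 30,000 frames are evidently enough, so keep that the same for samples you want to compare.

Before you leave, save a short raw movie from today along with the laser settings and exposure time. It makes a handy reference for what good blinking looks like. If you're keeping the sample, rinse it into PBS and store it dark at 4 °C.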